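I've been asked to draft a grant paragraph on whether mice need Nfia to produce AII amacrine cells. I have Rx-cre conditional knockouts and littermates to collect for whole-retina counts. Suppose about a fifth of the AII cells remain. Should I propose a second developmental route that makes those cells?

First I need to stain those cells for NFIA. Rx-cre can clear it from large nasal areas while sparing cells elsewhere, and the leftover AII cells there still contain it, probably having escaped recombination. Averages mix these territories, and central dorsoventral sections miss the nasal one. I'll co-stain oriented wholemounts for NFIA and an AII marker. If our deletion is fuller nasally, I'll try counting NFIA-depleted nasal fields against matching littermate positions, though that may not improve on pooling. I won't build a second route on cells that still make the protein.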